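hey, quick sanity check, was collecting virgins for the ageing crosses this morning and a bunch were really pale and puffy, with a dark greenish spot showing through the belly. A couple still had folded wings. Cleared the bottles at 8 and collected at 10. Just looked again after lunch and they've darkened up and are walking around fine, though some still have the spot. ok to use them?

Yes, use them. Pale, puffy bodies and folded wings are just what newly eclosed flies look like, and the greenish spot is meconium, waste left in the gut from pupal development. They pass it at different rates, so it's normal for some to still have it after lunch. Your two-hour window is also well inside the usual eight hours at 25°C.

Now they've darkened, check for stray males by looking for sex combs, and leave out any whose wings never expanded. Keep them at 10 to 20 per vial and cross at three to five days old. Hang on to the holding vials for a few days afterwards: eggs are normal from virgins, but larvae mean one has mated.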